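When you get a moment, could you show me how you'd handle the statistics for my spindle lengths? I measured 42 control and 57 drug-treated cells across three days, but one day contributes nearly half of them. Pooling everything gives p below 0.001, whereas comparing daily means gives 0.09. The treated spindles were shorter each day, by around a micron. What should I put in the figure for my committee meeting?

I'd show a SuperPlot, with every cell as a small dot coloured by day and the three daily means per condition as larger symbols, joining each day's control and treated means with a line. Report the daily comparison, because cells from one day share a culture and drug preparation, so your n is three. Pooling treats them as 99 independent replicates and lets the big day dominate.

Check that the 0.09 came from a paired test. If each day's control and treatment ran side by side, a two-tailed paired t-test on the daily means is appropriate, and it could give a much smaller p if the differences are consistent. Report the mean difference and its 95% confidence interval, which is that difference plus or minus 4.30 times the standard error of the three differences.

If it was already paired, the legend could read: "Treated spindles were about 1 µm shorter in each of three independent experiments (42 control and 57 treated cells; paired t-test on daily means, p = 0.09)." That is respectable preliminary evidence. A mixed model is useful with more days, but adds little with three.

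For publication, commit beforehand to two or three more days, with 15 to 20 cells per condition, measured blind. Extra days will help more than extra cells.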